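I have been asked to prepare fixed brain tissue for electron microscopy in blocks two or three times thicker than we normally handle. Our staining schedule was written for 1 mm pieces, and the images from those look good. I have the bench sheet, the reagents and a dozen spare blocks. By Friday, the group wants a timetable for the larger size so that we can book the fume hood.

Above all, I must time the ferrocyanide bath independently of the osmium. Osmium penetration roughly follows t₂ = t₁(x₂/x₁)², so twice the depth takes four times as long. Ferrocyanide, however, can strip osmium from the outside inward, and very long soaks at room temperature can break tissue apart. Keeping our usual 90 minutes risks a gradient instead.

I cannot rely on a universal cutoff, because labs disagree. Some report damage past about 12 hours, yet 17–22 hours at room temperature followed by more osmium can stain 2 mm brain blocks evenly.

If a validated protocol fits our blocks, I will follow all of it, including later osmium. Otherwise, I will confirm that osmium has reached the centre, then give spares 1.5, 6, 12, 18 or 24 hours in buffered 2.5% potassium ferrocyanide at room temperature, keeping subsequent steps identical. I will compare edge and core by electron microscopy. A pale rim suggests too long, and a weakly contrasted core suggests too short. The shortest adequate time goes on the timetable.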